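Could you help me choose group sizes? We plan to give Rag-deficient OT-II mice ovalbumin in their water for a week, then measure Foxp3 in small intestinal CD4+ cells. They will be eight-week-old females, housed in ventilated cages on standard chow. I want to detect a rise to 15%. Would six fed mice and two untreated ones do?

Your allocation depends on the bottle being the only source of stimulation. When the surroundings provide an equivalent, controls start high and the treatment looks weak. An enzyme sent to methylate DNA introduced into a leaf can seem useless, probably because the leaf has already methylated it.

Food or microbes might likewise stimulate your T cells, leaving a smaller difference than you can detect. Rag-deficient DO11.10 mice never given ovalbumin can exceed wild-type gut Treg percentages, despite having no thymic and few splenic Tregs. Labs disagree, and for OT-II this is only a suspicion.

Before fixing numbers, measure intestinal Treg percentages and counts in about five untreated mice per diet, comparing chow with purified diet begun before weaning. Then size both groups from the mean and spread on your chosen diet.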